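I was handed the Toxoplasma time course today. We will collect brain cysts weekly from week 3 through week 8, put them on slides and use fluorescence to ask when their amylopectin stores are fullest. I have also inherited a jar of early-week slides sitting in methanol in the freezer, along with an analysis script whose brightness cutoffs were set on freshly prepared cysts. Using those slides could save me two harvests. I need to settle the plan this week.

A quick analysis could make those early cysts look emptier than they were. Fixing and storing in freezer-cold methanol mutes periodic acid–Schiff fluorescence, so the script would push their pixels into lower bins. Joined to brighter, aldehyde-fixed later samples, they could exaggerate a rise or create one.

I can see why someone chose alcohol, since glycogen escapes into water. But amylopectin is insoluble, like starch, so I have little to gain from that protection.

I will therefore collect every week afresh. Each slide gets 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes and then waits in PBS at 4 °C. Staining times, exposure and cutoffs will stay constant throughout. The inherited slides can still show a trend among themselves, but I will plot them separately.

Could I fix in paraformaldehyde and then use the freezer jar? That combination is untested, so I won't. I also don't know how long slides last in PBS. I'll split my first preparation, stain half promptly and half at the end, and check for drift.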